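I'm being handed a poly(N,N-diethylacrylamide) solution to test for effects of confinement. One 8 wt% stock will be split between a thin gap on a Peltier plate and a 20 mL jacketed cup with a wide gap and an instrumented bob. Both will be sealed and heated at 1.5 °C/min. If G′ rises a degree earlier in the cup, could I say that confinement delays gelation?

Batch variation, the standard complaint, is excluded by the shared stock.

Changing the geometry, though, also changes how heat reaches the sample and the sensor. Whenever their delays differ, a ramp converts that difference in time into an apparent difference in temperature. A bob sensor running 40 seconds behind the liquid would produce my entire degree, and I'd be crediting confinement with a thermometer error. Poly(N-isopropylacrylamide) onsets can read low in a rapidly heated cup, with sensor delay a suggested cause. That isn't found consistently across labs, so for my polymer it needs testing.

I couldn't make the claim yet. Each fixture needs its own series from 0.2 to 2 °C/min, freshly loaded each time, to show the direction of drift. I'll compare only the slow plateaus, where a difference caused by lag should vanish.

The word gelation needs separate support, as the first rise in G′ may be association that precedes both gelling and clouding. For that I'll find, in each fixture, where isothermal sweeps give the same tan δ at every frequency.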